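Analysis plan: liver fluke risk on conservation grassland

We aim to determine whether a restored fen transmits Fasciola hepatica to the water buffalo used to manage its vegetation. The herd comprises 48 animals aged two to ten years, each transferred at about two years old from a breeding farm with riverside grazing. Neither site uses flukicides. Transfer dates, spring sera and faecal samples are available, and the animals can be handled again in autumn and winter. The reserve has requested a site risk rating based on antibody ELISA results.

Every buffalo grazed beside a river before arrival and has remained untreated. In cattle, early infection can apparently keep many animals positive for years. We will therefore not rate the fen by seroprevalence, even among its longest residents.

Using an assay checked for buffalo, we will calculate S/P% as 100 times the corrected sample optical density divided by that of the positive control. We will plot this against age and residence time, alongside coproantigen results and egg counts. Waning antibodies with scant shedding will suggest imported infection. High antibodies in long-term residents, strong antigen signals and several shedders will suggest local reinfection. Both readings will be provisional, because the cattle evidence is thin and may not transfer to buffalo.

The primary outcome will be seroconversion among animals negative on all spring tests and kept solely on the fen. If too few qualify, we will introduce uninfected, seronegative animals. Serology will be repeated in autumn and faecal testing in winter.

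Seroconversion without outside exposure will establish local transmission. Its absence will support a low rating for that season, subject to retesting after unusually wet years.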